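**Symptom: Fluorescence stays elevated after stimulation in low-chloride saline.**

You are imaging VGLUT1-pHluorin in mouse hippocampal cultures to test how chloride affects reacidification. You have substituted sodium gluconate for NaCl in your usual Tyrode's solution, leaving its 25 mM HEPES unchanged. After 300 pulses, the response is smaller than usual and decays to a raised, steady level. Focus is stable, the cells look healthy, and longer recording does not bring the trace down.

**Likely cause.** Such traces arise when vesicles take up bath fluid and stop acidifying before they have titrated its buffer. Chloride efflux is thought to support glutamate entry, which balances pumped charge. Without it, proton delivery may be limited, leaving buffer to decide the endpoint even though HEPES matches the control. This mechanism is inferred from limited evidence.

**Checks.**

1. Run gluconate, methanesulfonate and chloride with both 5 and 25 mM HEPES, applied shortly before imaging. Exclude boutons marked by a luminal VGAT antibody.
2. Divide each baseline-subtracted trace by its value at the final pulse, and fit an exponential whose floor can vary.
3. For rates, apply pH 5.25 MES saline immediately after the pulses and fit the acid-protected decay, imaged at about 5 Hz. Establish background and exchange speed on unstimulated cells.

**Interpretation.** A floor that disappears in low HEPES or non-buffering methanesulfonate depends on buffering. Slowing shared by all four low-chloride baths is the effect to assign to chloride. If the floor never disappears, investigate retrieval, free calcium and a real need for chloride.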